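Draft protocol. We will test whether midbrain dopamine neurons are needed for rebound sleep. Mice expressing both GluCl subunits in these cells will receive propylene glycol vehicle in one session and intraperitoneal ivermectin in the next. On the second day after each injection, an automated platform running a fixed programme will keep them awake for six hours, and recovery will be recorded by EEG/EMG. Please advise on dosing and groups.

Comments. Uneven handling often troubles deprivation experiments, but the fixed programme removes that concern. More important is that a drug given to the whole animal will be used to judge one small part of it. Anything else it affects that feeds the outcome becomes part of the estimate. In blood, a peptide used against force-sensitive channels also dampens an ATP receptor that helps clots grow, so the channels can appear to matter more than they do.

Here, wakefulness caused by ivermectin would look like a weakened rebound, and the neurons would be declared necessary for recovery.

At 10 mg/kg, the drug can indeed increase waking and suppress NREM and REM sleep without the channel. Available evidence leaves little latitude: 5 mg/kg works with no detectable change in controls, while 2.5 mg/kg has no sleep effect even with both subunits. Add these steps.

1. Prepare surgical controls expressing only the β subunit.
2. Record their sleep for 24 hours before and at least 48 hours after 5 mg/kg. Require confidence intervals that exclude shifts as large as the effect sought.
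3. Confirm silencing in two-subunit mice on day two, using c-Fos with a dopamine cell marker.
4. Deprive both groups under both treatments, since a dose that spares ordinary sleep might alter rebound.
5. Subtract the controls' ivermectin-minus-vehicle difference from that of the two-subunit mice.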